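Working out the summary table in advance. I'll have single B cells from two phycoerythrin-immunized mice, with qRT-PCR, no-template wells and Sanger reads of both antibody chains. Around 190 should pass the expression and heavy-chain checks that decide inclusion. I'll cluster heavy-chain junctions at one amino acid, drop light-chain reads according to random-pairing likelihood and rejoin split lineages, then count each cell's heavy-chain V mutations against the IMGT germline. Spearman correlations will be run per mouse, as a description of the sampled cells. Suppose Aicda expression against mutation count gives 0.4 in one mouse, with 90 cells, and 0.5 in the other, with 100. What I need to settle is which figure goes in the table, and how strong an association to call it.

The step that deserves a second look is dropping light-chain reads and rejoining lineages, since a filter that selected cells by mutation load could shape the correlation. To do that, it would have to change which cells are included, their Aicda values or their mutation counts. Here inclusion depends only on the expression and heavy-chain checks, so a cell that loses its light-chain read stays in. Mutations are counted on each cell's own heavy chain against the IMGT germline, so moving it to another lineage changes nothing either. The coefficients would be identical without that step.

Both figures go in the table, one row per mouse: Spearman's rho of 0.4 for 90 cells and 0.5 for 100 cells. A gap of 0.1 is unremarkable at these sample sizes, and there is no reason to choose between them or pool them. I will call it a moderate positive association in both mice, with sampled cells that express more Aicda tending to carry more heavy-chain V mutations.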